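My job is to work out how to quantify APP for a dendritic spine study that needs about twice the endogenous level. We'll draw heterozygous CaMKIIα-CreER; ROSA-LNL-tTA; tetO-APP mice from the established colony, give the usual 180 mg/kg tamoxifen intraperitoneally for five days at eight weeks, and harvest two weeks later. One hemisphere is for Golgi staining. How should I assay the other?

I'd ordinarily design a blot around the known expression level. That means borrowing a number for a system with several dependent steps, which is unsafe if the number comes from different components. A substitution can abolish expression: ztTA looks the better converter with a reporter, yet for unknown reasons gives no detectable cortical transgene with neuronal CreER and tetO-APP.

But nothing is being substituted here. Ours is the ROSA-LNL-tTA cross, with the very driver, responder, age and regimen that give two to three times endogenous APP. That meets the study's needs, and I have no reason to compare converters.

An ordinary quantitative western will do. I'll probe with Y188, run standards from 0.5 to 4 times endogenous, and report each APP/GAPDH ratio relative to the nontransgenic mean, expecting slightly more than 2 in cortex.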